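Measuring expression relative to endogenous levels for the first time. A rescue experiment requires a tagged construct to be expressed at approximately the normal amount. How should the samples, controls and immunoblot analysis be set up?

Run the rescue cells beside the parental cells on one blot and probe with an antibody against the protein itself, since an anti-tag antibody can't see the endogenous version. Choose an epitope present in both forms and away from the tag.

- Include parental cells, the knockout or knockdown with empty vector, and the rescue. The depleted sample identifies the right band and shows any residual protein.
- Prepare three independent cultures of each, harvested at the same density and time point as your rescue assay.
- Lyse in RIPA with protease inhibitors, or SDS buffer for poorly soluble proteins. Measure by BCA and start with 15 to 20 µg per lane.
- Load parental lysate at 25, 50, 100 and 200% of that amount on every gel, so you can read samples against a curve and confirm they're in range.
- Stain the membrane for total protein, then probe, preferably with a fluorescent secondary. Integrate each whole, unsaturated band, including any smear, subtract background and normalize to the stain.

Report each replicate relative to parental, with the mean and spread. Within about twofold is a common working target, though dosage-sensitive proteins need a closer match. If expression is too high, use a weaker or native promoter, titrate an inducible one, or sort for low expressers.

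Use stable cells if you can, and check them by immunofluorescence or flow cytometry. A blot gives an average, so 10% of cells expressing tenfold too much can look perfect.

Tags can also change transfer, particularly large ones such as GFP. Check once by staining the gel afterward and probing a second membrane placed behind the first. Even a small tag can sometimes make normal levels look low, so be wary if the band smears, splits or shifts unexpectedly. If the tag is cleavable, prepare parental and rescue lysates without SDS, heating or inhibitors of that protease, incubate each with and without it, and judge abundance from the fully cleaved samples. If the two forms behave differently and you can't remove the tag, or there's no good antibody, use targeted mass spectrometry on shared peptides. RT-qPCR is useful for shortlisting clones, but won't establish that protein levels match.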